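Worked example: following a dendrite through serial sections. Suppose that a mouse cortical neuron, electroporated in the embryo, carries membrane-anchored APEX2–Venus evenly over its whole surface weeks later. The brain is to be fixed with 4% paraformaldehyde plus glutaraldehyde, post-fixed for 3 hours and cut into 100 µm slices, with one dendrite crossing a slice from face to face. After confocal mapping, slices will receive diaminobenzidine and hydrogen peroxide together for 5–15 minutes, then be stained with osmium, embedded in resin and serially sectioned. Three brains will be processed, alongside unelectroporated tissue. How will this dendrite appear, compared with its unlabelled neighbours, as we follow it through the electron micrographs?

An APEX2 molecule on this dendrite first spends hours in aldehyde, then waits through slicing and confocal mapping. Fixation could cost it some activity, but APEX2 tolerates glutaraldehyde well, and crosslinking holds it in place. Bleaching its Venus partner does not normally disable the peroxidase. Enough enzyme should reach the staining bath in working order.

What happens next depends on depth. A molecule near a cut face meets diaminobenzidine (DAB) and peroxide almost together. Peroxide oxidises its haem, DAB reduces it again, and repeated cycles lay down a polymer that later binds osmium.

A molecule 50 µm down has a different experience. Small, membrane-permeant peroxide arrives in roughly seconds to a minute. DAB must cross many fixed membranes without detergent, binding to tissue along the way, and probably needs tens of minutes to build up. Meanwhile, the enzyme is oxidised with little donor to restore it, which progressively damages its haem and protein. A slight lag would be harmless, but this one is likely to match or exceed the entire 5–15 minute reaction. Deep enzyme therefore makes little polymer and may be inactive when DAB arrives. Osmium cannot reveal a deposit that never formed, and unelectroporated tissue will not expose this failure.

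The dendrite will most likely have a dark outline near one face, fade until it is hard or impossible to distinguish from its neighbours in the middle, and darken again near the opposite face, despite continuous Venus fluorescence. The exact depth of useful staining needs measuring. To obtain a continuous label, slices should soak in DAB alone for roughly 30–60 minutes before peroxide is added in its continued presence. A cross-section of a trial slice should confirm central staining before serial sectioning begins.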